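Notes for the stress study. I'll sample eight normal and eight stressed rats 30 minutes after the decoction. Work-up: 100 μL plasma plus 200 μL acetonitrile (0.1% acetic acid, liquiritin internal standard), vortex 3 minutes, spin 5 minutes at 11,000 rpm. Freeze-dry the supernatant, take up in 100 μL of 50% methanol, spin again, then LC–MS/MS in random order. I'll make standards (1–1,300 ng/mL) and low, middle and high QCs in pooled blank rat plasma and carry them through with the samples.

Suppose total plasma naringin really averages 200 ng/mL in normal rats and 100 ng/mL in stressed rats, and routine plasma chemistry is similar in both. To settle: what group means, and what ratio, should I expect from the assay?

The obvious expectation is about 200 ng/mL in normal rats and 100 ng/mL in stressed rats. Both lie well inside the calibration range, and 100 μL of plasma ends up as 100 μL of extract, so there is no net dilution.

What could undo that is naringin going down with the protein pellet. It binds albumin to some extent, and a little liquid always stays behind. Liquiritin, added with the acetonitrile, need not track that loss exactly. To bias the reported concentrations, though, the fraction lost would have to differ between samples and standards, or change with concentration.

The standards are made in rat plasma and go through the same precipitation. If recovery were, say, 70%, a 200 ng/mL sample and a 200 ng/mL standard would each deliver 140 ng/mL to the vial, and the sample would still read 200. Two volumes of acidified acetonitrile and three minutes of vortexing denature the proteins and release reversibly bound compound, whether it was spiked in or absorbed by the rat.

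Concentration dependence is also unlikely. At about 580 g/mol, 100–200 ng/mL is roughly 0.17–0.34 μM, against several hundred micromolar albumin, so binding is far from saturation and a twofold step should not change the fraction lost. The standards and QCs span these levels and would reveal any substantial trend. Similar plasma chemistry means that the groups should also give similar pellets. Modest losses will therefore cost only some signal, and even the lower mean is a hundred times the bottom standard.

The obvious reading holds. I expect means of about 200 ng/mL in normal rats and 100 ng/mL in stressed rats, giving a stressed-to-normal ratio of about 0.5, with the ordinary scatter of eight animals per group. The work-up stays as written.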